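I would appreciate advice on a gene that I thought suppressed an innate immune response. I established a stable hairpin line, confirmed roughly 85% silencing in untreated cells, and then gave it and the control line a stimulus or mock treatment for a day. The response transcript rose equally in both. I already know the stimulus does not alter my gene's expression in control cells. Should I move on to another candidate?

First measure your gene in the stimulated knockdown samples, using the RNA collected at harvest, alongside the other three groups. A day of stimulation can undo some or all of the silencing even when controls never budge. This is only thinly documented, but checking takes one plate.

With ΔCq as target minus reference, work out 2^−(ΔCq_knockdown − ΔCq_control) for each treatment. Your resting value should be around 0.15. If the stimulated value approaches 1, your hypothesis remains open. Keep the candidate and test it without RNA interference, using a knockout or a fast-acting inhibitor.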